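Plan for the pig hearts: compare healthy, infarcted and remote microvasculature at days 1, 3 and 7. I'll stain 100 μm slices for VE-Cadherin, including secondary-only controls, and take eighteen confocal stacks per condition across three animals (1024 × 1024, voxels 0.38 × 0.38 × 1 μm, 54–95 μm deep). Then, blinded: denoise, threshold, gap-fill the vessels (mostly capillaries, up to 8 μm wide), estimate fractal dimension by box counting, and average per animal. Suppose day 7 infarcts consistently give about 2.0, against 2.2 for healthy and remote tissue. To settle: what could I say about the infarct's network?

If I imagine this result misleading me despite clean secondary-only controls, I first work back to the box counting, which those controls never test. Below about 8 μm, boxes probe the filled interior of a capillary, and above 54 to 95 μm they outgrow the stack. That leaves about one decade describing the network, too little to establish self-similarity. Including the extremes could shift the absolute slope by tenths. However, identical processing shares much of that bias between groups, so it would not by itself single out day 7 infarcts.

Unequal depth could do so if infarct stacks were consistently thinner. The extremes differ by a factor of 1.8, which I roughly estimate could shift a full-range slope by 0.1. Even that requires depth to sort almost perfectly by condition, and nothing here suggests it does. Cropping to a common depth and fitting the same box sizes would remove the concern.

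I also wonder whether injured vessels could lose enough VE-cadherin to vanish at thresholding. A slope change of 0.2 over a decade means about a 1.6-fold change in the ratio of fine to coarse box counts. That would need extensive dropout, beyond the small breaks that gap-filling repairs, and dim missed tubes should be apparent when I overlay masks on raw images. Real capillary loss and remodelling are much likelier in a week-old infarct.

I would therefore say that the day 7 infarct's microvasculature fills space less completely than healthy or remote networks over the measured scales, consistent with a sparser or patchier capillary bed. I would report 2.0 versus 2.2 as a comparative box-counting dimension, with the fitting range, vessel density and diameters alongside. The difference stands, although 2.0 does not mean the network is planar or truly fractal, and it does not measure perfusion.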